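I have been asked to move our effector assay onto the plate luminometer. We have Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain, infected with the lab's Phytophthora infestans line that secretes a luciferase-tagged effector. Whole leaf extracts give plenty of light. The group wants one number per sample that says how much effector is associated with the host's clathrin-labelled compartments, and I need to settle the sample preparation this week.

The light in each well will come from whatever effector survives my spins and stays on the anti-GFP beads, so the pellet I choose sets the signal. Coated vesicles are small, which suggests 100,000 × g. However, plant vesicles shed clathrin gradually, and the bait probably also sits on larger early endosomes that sediment sooner. I should expect most capturable effector at 30,000 × g.

I will homogenize without detergent, remove debris and take the 30,000 × g pellet as my main sample. Its supernatant then goes to 100,000 × g. I will resuspend both pellets, still without detergent, and capture them separately. For equal tissue, I will compare total light and light divided by captured bait. Reading the crude pellets would mislead me, since effector in unrelated vesicles glows too.

A similarly tagged secreted protein that stays outside host cells should be lost during capture. The pellet preference has mainly qualitative support from this one host and pathogen, so I will check both fractions before fixing the plate layout. Even a bright well will show only association.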